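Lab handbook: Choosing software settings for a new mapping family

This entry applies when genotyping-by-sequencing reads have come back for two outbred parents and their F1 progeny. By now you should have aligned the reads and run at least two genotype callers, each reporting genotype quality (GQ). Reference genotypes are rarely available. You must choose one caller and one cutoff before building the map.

1. Drop unrelated or poorly sequenced individuals, repeats and sites fixed for the alternative allele, since they distort error counts. Require 80% of individuals called after GQ filtering.

2. Keep every remaining site from each caller. Heterozygote overcalling can multiply spurious SNPs tenfold or more despite strict GQ, while shared segregating markers look fine. Evidence for that size is thin, so measure your own.

3. Among n called individuals, calculate Ho = heterozygotes/n and MAF = minor allele copies/(2n). These are safer guides than parental calls, which may be wrong.

4. Count errors by class, because pooling hides where a caller fails.

| Site statistics | Cross | Errors |
|---|---|---|
| Ho <0.2 | AA×AA | All minor-allele calls |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor-allele homozygotes, inconsistent parents |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous progeny, heterozygous parents |

5. Repeat across cutoffs and choose at equal yield, meaning calls in the two middle classes, because GQ scales differ.

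6. Map with sites showing Ho around 0.4–0.6 and consistent parents, which excludes most spurious SNPs. Widen this window for small families.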